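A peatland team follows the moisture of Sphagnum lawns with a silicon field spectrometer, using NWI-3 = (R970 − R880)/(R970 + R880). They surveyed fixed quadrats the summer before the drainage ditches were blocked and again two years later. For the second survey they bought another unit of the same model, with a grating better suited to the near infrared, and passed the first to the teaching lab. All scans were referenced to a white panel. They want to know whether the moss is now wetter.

Start with what a detector counts: light from the target at the intended wavelength, plus a little stray light and uncorrected dark signal. Dividing by a panel reading removes factors that multiply the signal, but added terms survive. Near 970 nm, silicon yields little true signal, so those terms weigh more, by an amount that can depend on the grating.

Let q = R970/R880, so that NWI-3 = (q − 1)/(q + 1). A small fractional error e in q moves the index by

2qe/(q + 1)², or roughly e/2 when q is near one.

Thus a new unit reading q 2% lower would show a fall of about 0.01, and unchanged moss would appear rewetted. Subtracting one survey from the other keeps this error in full, however many quadrats are averaged. Direct evidence for such offsets is limited, so the team has to find its own value.

For a single patch at a single moment, however, moisture is identical for both units. Any systematic disagreement must then be instrumental. The essential job is therefore to fetch the old unit back.

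1. Document the optics and processing used in each survey.
2. Scan the same moss simultaneously with both units, from saturated hollows to dry patches, keeping height, footprint, panel and smoothing alike.
3. Calculate d = new − old for every patch, and plot it against (new + old)/2.
4. If d is steady, converted baseline = old + mean d. If it varies with wetness, use converted baseline = intercept + slope × old, fitted by Deming regression because neither unit is error-free.
5. Test separate patches, preferably on a later visit, for corrected differences around zero.
6. Judge the corrected change using its combined standard error, √(SE²sampling + SE²calibration).

If pairing is impossible, the index cannot separate rewetting from the equipment change, and the claim needs independent moisture records.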